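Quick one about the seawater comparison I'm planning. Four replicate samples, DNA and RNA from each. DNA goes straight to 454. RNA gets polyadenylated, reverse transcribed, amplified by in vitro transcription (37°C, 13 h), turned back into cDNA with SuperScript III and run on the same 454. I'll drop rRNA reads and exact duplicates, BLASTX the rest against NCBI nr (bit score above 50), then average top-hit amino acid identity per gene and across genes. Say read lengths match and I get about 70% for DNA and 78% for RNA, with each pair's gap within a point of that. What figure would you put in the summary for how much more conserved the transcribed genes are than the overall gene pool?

Let's follow a transcript to its final score. It is extracted, tailed, copied, amplified and copied again, picking up errors that the DNA avoids. Could those make the gap? At a rough, generous one error per thousand bases, we would alter a few tenths of a percent of amino acids. That is far short of eight points, and random errors lower identity, so they would slightly shrink the RNA advantage. Both libraries share the 454 errors, and their read lengths match.

Next, what gets left behind? Tailing and amplification favour some transcripts, but dropping duplicates and averaging per gene limit the effect of extra copies. We would need strong preferential recovery of conserved sequences to create the whole gap, and these enzymes have no obvious reason to provide it. Rare transcripts do go unsampled, so our RNA set mainly represents the more abundantly transcribed genes.

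Finally, each read meets nr. Both libraries lose reads below the same score threshold, and what we measure is identity to the nearest sequenced relative. Active organisms with good reference genomes could contribute to the gap, so we should name the metric. A comparison within taxa would be needed before attributing it all to slower evolution.

We can report about eight percentage points: "Genes detected in RNA averaged 78% amino acid identity to their best nr matches, against 70% for the overall DNA pool, with a gap of 7 to 9 points in all four pairs." No correction for amplification errors is warranted.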